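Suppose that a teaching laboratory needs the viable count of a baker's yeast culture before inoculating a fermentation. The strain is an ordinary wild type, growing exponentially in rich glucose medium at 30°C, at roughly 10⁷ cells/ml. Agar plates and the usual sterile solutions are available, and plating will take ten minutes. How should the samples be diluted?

Counting requires moving live cells into another liquid, and whenever a transfer injures cells, the culture is blamed for deaths that occurred on the bench. Trehalose-deficient *Candida albicans* tps1Δ cells are undercounted in this way, because they die in PBS, apparently from hypoosmotic shock.

Such a loss requires a fragile cell. These are unstressed wild-type yeast, whose intact walls and normal osmotic regulation readily cope with a move from ordinary medium into buffered saline.

Use PBS as usual. Make four successive transfers of 100 µl into 900 µl, mixing each, and spread 100 µl on triplicate plates. Expect about 100 colonies per plate, and multiply the mean by 10⁵ to obtain colony-forming units per millilitre.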